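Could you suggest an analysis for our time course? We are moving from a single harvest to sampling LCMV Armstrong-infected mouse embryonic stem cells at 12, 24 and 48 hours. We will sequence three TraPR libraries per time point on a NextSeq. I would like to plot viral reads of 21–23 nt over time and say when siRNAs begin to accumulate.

Draw two curves. Terminal reads with a non-templated 5′ G give LCMV-infected spleen a 20-nt peak, and stem-cell TraPR libraries contain abundant 21-nt terminal reads. Expect them in your series, where they may inflate counts. Map with complete termini and soft-clipping, flag reads starting at a terminus with that G, and count each replicate with and without them. They could be degradation fragments or real siRNAs, so neither curve is necessarily the truer one. If the onset or trend changes, publish both. If not, use the unfiltered curve.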